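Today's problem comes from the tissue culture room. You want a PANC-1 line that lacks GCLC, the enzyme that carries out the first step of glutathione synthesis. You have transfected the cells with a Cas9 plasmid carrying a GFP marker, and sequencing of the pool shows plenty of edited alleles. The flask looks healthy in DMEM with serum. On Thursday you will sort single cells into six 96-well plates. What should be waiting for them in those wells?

Pancreatic cancer cells without GCLC die largely by apoptosis. You might expect ferroptosis, since GPX4 uses glutathione, but lipid peroxides do not build up, and vitamin E misses the main cause of death. Ferrostatin-1 is untested and unlikely to suffice. Nor can you count on N-acetylcysteine to save the cells, or on glutathione ethyl ester to refill them. And your healthy flask? Its wild-type cells are helping the knockouts, and sorting takes that help away.

So fill the wells with medium containing 3 mM plain reduced glutathione and 100 µM β-mercaptoethanol. Weigh out 0.92 mg of glutathione per mL of medium, dissolve it freshly in water, and dilute 55 mM β-mercaptoethanol stock 1:550. Please write down both ingredients. Glutathione alone will give you four convincing days of growth and then almost no colonies.

Keep both present from the sort through expansion and every later passage. Starting at transfection and refreshing every two or three days are sensible, though untested. Keep the small, late colonies, because knockouts lag even with this support. Confirm them by sequencing and immunoblotting, and expect their intracellular glutathione to stay depleted.

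This advice rests on only two lines, the doses are not established optima, and other labs report mixed results, so check your own cells. Withdraw the supplements and follow viability and BODIPY C11 oxidation for 96 hours. Compare no addition, the combination, 10 µM vitamin E and the caspase inhibitor Q-VD-OPh at 20 µM, alongside a ferroptosis-positive control. Expect full survival with the combination, partial rescue with Q-VD-OPh and none with vitamin E. If lipid peroxides rise and vitamin E rescues, add ferroptosis protection.

Should you prefer another medium, seed 1,000–3,000 knockout cells per 60 mm dish and compare its colonies with the combination's at days 10 and 17. Finally, do not reuse this recipe for GPX4 or xCT knockouts, which really do die by ferroptosis.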